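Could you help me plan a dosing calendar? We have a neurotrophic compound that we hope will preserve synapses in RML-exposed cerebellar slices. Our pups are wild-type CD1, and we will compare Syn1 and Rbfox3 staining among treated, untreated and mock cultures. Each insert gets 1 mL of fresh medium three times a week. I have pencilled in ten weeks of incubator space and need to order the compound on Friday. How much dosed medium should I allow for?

Allow 72 mL per insert plus overage, and reserve 24 weeks, which good cultures can manage. At ten weeks your slices will be nearing their maximum prion load, but probably will have no measurable damage to rescue. Wild-type explants keep approximately the same slow schedule as infected mice, with loss emerging around week 20. Put most replicates on days 140 and 168, making the latter primary. Assess rescue only if untreated infected slices have fallen below same-age mocks. These dates have little replication behind them, so check with a few earlier harvests.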